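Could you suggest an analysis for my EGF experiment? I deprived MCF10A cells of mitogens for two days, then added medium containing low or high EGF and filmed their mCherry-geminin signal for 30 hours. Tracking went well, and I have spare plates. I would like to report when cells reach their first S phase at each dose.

Plan for one extra plate, because after starvation geminin starts rising about an hour before DNA synthesis becomes detectable, although the two nearly coincide in cycling cells. That hour is not established across doses.

Film both doses beside a cycling control. While many cells are turning red, give EdU for 10–15 minutes and fix at once. Group cells into 20–30 minute bins by time since reporter onset. Each condition's offset is where median EdU climbs lastingly above reporter-low G1 cells. Expect roughly zero in the control. Add each dose's offset to its refeeding-to-onset times.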